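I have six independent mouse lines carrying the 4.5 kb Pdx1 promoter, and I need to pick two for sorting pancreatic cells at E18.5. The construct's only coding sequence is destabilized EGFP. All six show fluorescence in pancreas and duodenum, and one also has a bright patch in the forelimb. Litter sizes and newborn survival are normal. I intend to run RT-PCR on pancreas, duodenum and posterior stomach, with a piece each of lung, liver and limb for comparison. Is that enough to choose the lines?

Yes, that panel suits your purpose. A much wider search is needed when a promoter drives something that maintains progenitors. With Pdx1-driven FGF10, for instance, faint early activity in the lung can become lasting, apparently because the factor preserves the cells that make it, and every lobe must then be examined. Your construct encodes only a short-lived fluorescent protein. It stays inside the cell and supplies no growth signal, so it has no comparable way to sustain an early population. Go ahead with a standard characterization.

1. Set up timed matings for each line, collect at E18.5, and genotype each embryo. Keep several transgenic embryos per line and their nontransgenic littermates.
2. Image the freshly dissected organs at fixed settings. Use the littermates to judge autofluorescence, particularly in the gut.
3. Take the six tissues you listed, cleaning the instruments between them. Stabilize the pancreas first because its RNA degrades quickly. One consistently chosen piece of each comparison organ is reasonable.
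4. Treat the RNA with DNase and run EGFP RT-PCR. Include a reference transcript, a water blank, littermate RNA, and reactions without reverse transcriptase, since genomic copies of the transgene can give a false band.
5. Section pancreas from additional embryos and co-stain for EGFP and PDX1. Score both the fraction of green cells that contain PDX1 and the fraction of PDX1-positive cells that are green.
6. Compare the lines. A forelimb patch unique to one line is most simply explained by its integration site, so set that line aside.
7. Choose the two lines with the best agreement, consistent brightness and least expression elsewhere. Run a pilot sort, setting the gates with nontransgenic pancreas.

Describe the result as specificity among the tissues sampled at E18.5. If you later use the lines at bud stages, check the pattern at those ages too.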